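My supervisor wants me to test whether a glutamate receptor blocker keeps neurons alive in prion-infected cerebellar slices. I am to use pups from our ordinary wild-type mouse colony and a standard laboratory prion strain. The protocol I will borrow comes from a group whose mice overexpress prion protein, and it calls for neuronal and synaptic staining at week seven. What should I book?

Our mice are wild-type, and that schedule belongs to overexpressers. With RML, CD1 slices reach peak load near day 77 but show marker loss only around day 140, so I expect week seven to offer nothing to rescue. My front-runner is mouse-paced replication plus lagging degeneration, ahead of slowly emerging loss or frailty in old cultures. I'll book a 24-week pilot with infected, age-matched mock and anti-prion-treated slices, staining on days 84, 112, 140 and 168. If loss and rescue appear, I'll try the blocker at days 140–168.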